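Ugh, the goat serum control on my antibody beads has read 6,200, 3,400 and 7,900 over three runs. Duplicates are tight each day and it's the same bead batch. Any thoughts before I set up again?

I'd suspect the day's control dilution first. Tight duplicates with a twofold swing between runs point to something prepared once per day, and duplicates from one tube share its errors. Thaw the serum completely, mix well, and dilute in steps, pipetting at least 10 µL. Make single-use aliquots while you're there.

Next is the detection reagent, especially if you dilute a tiny volume each time. Use one lot, make it fresh, and protect it from light. After that, consider incubation time, temperature, shaking and leftover wash buffer, and keep those fixed. Also check that the reader passed verification and used the same gain setting.

Your old data may tell you which it is. If other repeated samples or standards rose and fell with the control, look at detection, incubation or the reader. If the control moved alone, it's the aliquot or its dilution.

Before committing samples, run a small test crossing two independent control dilutions with two independent detector preparations, plus blanks. Whichever preparation the signal follows is your culprit. If everything agrees, day-to-day conditions become more likely.

Some raw MFI drift will remain, so put a dilution series of reference serum on each plate and report against that, aiming for a between-run CV under about 20%. I wouldn't compare raw values across those three runs.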